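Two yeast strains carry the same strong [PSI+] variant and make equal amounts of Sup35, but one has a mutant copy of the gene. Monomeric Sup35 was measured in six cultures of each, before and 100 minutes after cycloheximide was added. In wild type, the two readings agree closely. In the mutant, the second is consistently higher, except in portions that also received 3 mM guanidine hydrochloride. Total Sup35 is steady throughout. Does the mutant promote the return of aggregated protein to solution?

Data like these arise when protein leaves existing aggregates faster than it is recaptured. With translation blocked, new synthesis cannot account for the additional monomer.

A different baseline is needed in weak, slowly fragmented variants. There, continuing capture drains the wild-type soluble pool, and a mutant may reveal extra release simply by staying level. In this experiment the wild-type readings agree, so there is no decline to conceal anything. Asking whether soluble protein rises is the right test.

Calculate R = soluble after / soluble before for each culture, and find the mean and confidence interval for each group. Confirm that the mutant's R lies above 1, which is also where wild type sits, and that the difference between strains is statistically supported. Then use a paired comparison to confirm that guanidine, which inhibits Hsp104, lowers the mutant's R.

If these differences hold, report that the mutant enhances Hsp104-dependent resolubilization. The measurement gives neither a rate of release nor evidence that the cells will lose the prion.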